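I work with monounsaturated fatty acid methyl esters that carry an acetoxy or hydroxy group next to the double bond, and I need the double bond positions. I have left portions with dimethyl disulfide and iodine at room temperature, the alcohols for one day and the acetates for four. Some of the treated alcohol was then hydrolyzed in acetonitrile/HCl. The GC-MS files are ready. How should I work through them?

These chromatograms arise from competition between addition and substitution. Allylic acetates mostly trade acetate for a methylthio group and keep a double bond, so a search for ordinary adducts misses the main products. After four days, expect about 60% allylic thioethers, as two positional isomers, and only a quarter tris(methylthio) compounds.

1. In the acetate runs, look first 12 mass units below the starting ester. The tris compounds lie 94 above that.
2. Calculate R and R′, the masses of the groups flanking the three-carbon allylic unit. The thioethers give ions at 86 + R or 86 + R′, and the tris compounds at 60 + R and 60 + R′.
3. In the unhydrolyzed alcohol runs, expect mainly the normal bis(methylthio) adduct. Acid destroys it, so search the hydrolyzed portion for thioethers.
4. Hydrogenate untreated material over Adams' catalyst, acetylate, methylate, and locate the oxygen by alpha cleavage. The original double bond joins the unit's other two carbons.

These proportions rest on limited evidence, so check them with a standard.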